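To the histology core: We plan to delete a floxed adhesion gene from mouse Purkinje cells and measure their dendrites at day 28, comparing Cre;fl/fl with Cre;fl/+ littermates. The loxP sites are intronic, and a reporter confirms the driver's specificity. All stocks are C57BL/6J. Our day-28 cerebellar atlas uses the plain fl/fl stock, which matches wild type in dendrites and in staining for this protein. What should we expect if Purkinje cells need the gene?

Your groups differ in how many engineered alleles they carry, as well as in the deletion. Whenever the equipment for an intervention comes along with it, harm done by the equipment can be blamed on the intervention. A floxed allele can be nearly null without Cre, even with intronic sites, so that a body-wide defect passes for a local one.

That requires the uncut allele to be impaired, however, and your atlas shows that Cre-negative homozygotes have normal protein and dendrites in the same tissue, at the same age and on the same background.

If dendritic growth requires the gene in these cells, expect smaller or misshapen arbors in Cre;fl/fl mice once the protein is lost. Send the two groups as planned.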